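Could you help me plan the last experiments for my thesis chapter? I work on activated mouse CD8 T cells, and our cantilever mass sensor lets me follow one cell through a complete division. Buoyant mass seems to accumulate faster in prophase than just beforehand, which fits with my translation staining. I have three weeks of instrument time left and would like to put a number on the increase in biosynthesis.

Spend that time testing whether solutes taken up during mitotic swelling explain the extra gain. They can do so even while translation rises.

First, weigh cells in vehicle or EIPA, beginning with 10 µM one to four hours before mitosis. Verify that swelling is suppressed and G2 growth survives. Second, compare mass-normalised prophase-to-G2 rate ratios between treatments. Third, run ten-minute O-propargyl-puromycin pulses under both conditions.

If translation is unaffected, quote the inhibited ratio as your biosynthesis estimate and call any lost excess swelling-associated. If EIPA lowers translation, the experiment cannot distinguish the two.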